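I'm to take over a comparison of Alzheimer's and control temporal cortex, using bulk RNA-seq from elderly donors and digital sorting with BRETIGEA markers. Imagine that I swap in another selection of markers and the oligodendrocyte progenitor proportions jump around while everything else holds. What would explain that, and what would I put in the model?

That would fit known behaviour: progenitor markers barely agree in aged cortex, correlating near 0.1 against 0.4–0.8 for other types. Perhaps they track the cells badly, or perhaps abundance hardly varies. Neither explanation has been demonstrated.

I'd admit progenitors only if their top 100 markers had a median correlation of roughly 0.4, well over expression-matched random genes, and 100 random selections of 25 from 250 markers gave estimates as reproducible as the other types'. Otherwise, though the gain for differential expression remains unmeasured, I'll adjust for the remaining five.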